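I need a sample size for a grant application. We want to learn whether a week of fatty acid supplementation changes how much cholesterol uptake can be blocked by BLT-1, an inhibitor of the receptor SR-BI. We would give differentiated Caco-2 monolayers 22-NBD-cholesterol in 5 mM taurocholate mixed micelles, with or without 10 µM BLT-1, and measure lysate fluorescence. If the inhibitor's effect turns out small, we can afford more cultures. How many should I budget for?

The usual approach is to estimate the effect with your intended tracer and add replicates until it becomes detectable, but here there would be no effect to detect. In Caco-2 cells under your unsupplemented conditions, BLT-1 does not change NBD uptake. It does cut uptake of 21-methylpyrenyl-cholesterol, a pyrene probe, by more than half. With NBD alone, you could spend the grant and wrongly dismiss SR-BI.

1. Make pyrene the main readout. Pilot it at 5 µM, with and without BLT-1, in supplemented and unsupplemented cultures.

2. Wash with buffer containing 2 mM taurocholate and lyse in 0.5% SDS. Read at 330 nm excitation and 400 nm emission against standards prepared in lysate.

3. For each independent culture, subtract uptake with BLT-1 from uptake with vehicle. Estimate the standard deviation, s, of these differences within each group.

4. Choose the smallest change in that difference, d, that would matter to you. For 80% power at a two-sided 5% level, you need roughly n = 16s²/d² cultures per group, and a few more if n is small. Supplementation could shift uptake far less than the inhibitor does.

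5. Include an SR-BI knockdown. Entry through SR-BI is the likely reason for the pyrene response, though BLT-1 could have another target. Its effect should shrink after knockdown if the receptor is responsible.

6. If you want NBD as a control for passive entry, validate it first, because laboratories get differing results. Ezetimibe, which inhibits the transporter NPC1L1, can reduce NBD uptake in Caco-2 at about 50–100 µM, and deleting SR-BI can reduce it in mouse macrophages. Try ezetimibe and knockdown of either protein in your cells, using 5 µM NBD read at 470/530 nm.

Budget for the pilot now, and base the final culture count on the pyrene data.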